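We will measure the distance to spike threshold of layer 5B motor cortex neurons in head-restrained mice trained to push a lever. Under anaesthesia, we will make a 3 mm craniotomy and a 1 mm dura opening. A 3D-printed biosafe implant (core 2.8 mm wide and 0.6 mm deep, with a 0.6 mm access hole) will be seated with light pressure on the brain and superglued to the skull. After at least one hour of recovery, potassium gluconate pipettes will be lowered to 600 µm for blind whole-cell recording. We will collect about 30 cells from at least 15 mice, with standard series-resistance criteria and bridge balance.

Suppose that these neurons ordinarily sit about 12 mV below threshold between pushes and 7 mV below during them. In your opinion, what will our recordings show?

Your recordings should show neurons sitting about 12 mV below threshold between pushes and about 7 mV below during them, so the distance will shrink by roughly 5 mV with movement. Individual cells will scatter around those means.

The feature I considered most closely is the implant resting on the brain, since compression severe enough to injure neurons or restrict their blood supply could depolarize them and narrow both distances. That is unlikely with this arrangement. Part of the core's 0.6 mm depth is taken up by the skull's thickness, leaving at most a few tenths of a millimetre of displacement, spread across a face 2.8 mm wide. This is comparable to the glass plugs routinely used in cranial windows. The pressure is light, the implant is then supported by the skull, and your cells lie about 600 µm down, beneath the access hole. Its main effect should be to damp brain movement, which helps you to hold cells while the mouse pushes.

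The rest of the design suits the measurement. An hour or more allows recovery from a short-acting anaesthetic such as isoflurane, and series-resistance criteria and bridge balance limit recording errors. Because threshold and membrane potential are measured through the same electrode, steady offsets such as the junction potential cancel in their difference. Each neuron also provides its own comparison between states, so about 30 cells from at least 15 mice should resolve the shift well.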